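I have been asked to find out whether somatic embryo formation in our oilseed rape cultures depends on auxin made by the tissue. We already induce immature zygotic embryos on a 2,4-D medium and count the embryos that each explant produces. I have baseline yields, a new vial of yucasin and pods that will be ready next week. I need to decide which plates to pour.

The standard move would be to dissect straight onto inhibitor and compare counts with a DMSO control. Its weakness is that a killed explant and a living explant unable to make embryos both score zero. Freshly isolated Arabidopsis embryos can all die on yucasin, whereas a day of culture beforehand lets them survive. Thriving controls would not warn me, since they never meet the compound.

That warning comes from a single laboratory, and I cannot assume that rape behaves alike. I will therefore start with a pilot. Some explants will meet yucasin at dissection, and others after one day on ordinary induction medium. Each schedule gets several doses and matched solvent, and everything gets transferred on day 1 so that handling is equal. I will note which explants grow and which bleach and stall.

For the main experiment, I will use a schedule and dose that leave the tissue alive, and keep survival in its own column. If a directly plated batch gives no embryos and its survival is unknown, I will call it inconclusive and repeat it with preculture.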